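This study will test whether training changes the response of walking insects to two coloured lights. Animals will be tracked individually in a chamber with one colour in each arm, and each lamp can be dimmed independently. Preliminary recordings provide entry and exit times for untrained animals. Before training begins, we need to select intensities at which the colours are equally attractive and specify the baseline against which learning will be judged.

We will calibrate on the same outcome and time window as the learning test. Simply equalising time can conceal a bias because, ignoring switching, it requires only that pA × dA = pB × dB, where p is the fraction entering and d is their mean stay. A light that holds animals twice as long would balance when only a third entered it. Dimming to equal time therefore tends to cost that light the first choice.

1. Before collecting calibration data, we will designate first entry or time spent as the primary outcome and fix the trial duration. Changing either will require recalibration.
2. Each light will be shown alone, and we will record the fraction of entrants that leave. Unequal fractions will warn that the outcomes may disagree. Speed of entry will not be used to predict choice.
3. The lights will be paired at several intensity ratios. We will calculate the fraction entering A first and (tA − tB)/(tA + tB), where t is time in each arm, and fit both against log ratio. The working ratio will be where the primary outcome balances, at 0.5 for entry or 0 for time.
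4. Fresh animals will be tested at that ratio, and the confidence interval must fall inside a preset margin. We will separately report first choices and the fraction in each arm every second. Curves that diverge and later cross will indicate cancelling biases.
5. If the outcomes disagree, further dimming would probably exchange one bias for the other. We will change colours or judge learning against measured control choices and time courses instead of 50:50.
6. Controls will receive the same light exposure as trained animals, since a few brief presentations can themselves reduce preference.

The explanation from longer stays is unproven, and matching on first entry is untested. Step 4 will establish whether our setting works.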